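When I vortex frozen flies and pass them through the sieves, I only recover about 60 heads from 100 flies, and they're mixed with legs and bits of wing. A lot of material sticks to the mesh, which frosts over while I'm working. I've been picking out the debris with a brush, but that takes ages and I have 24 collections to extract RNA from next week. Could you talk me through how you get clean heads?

Your sieves are probably warming up and collecting moisture, which makes everything stick. I'd dry them completely, assemble the stack and chill it at -80 °C in a sealed bag for at least an hour. Work with it bedded in dry ice, lid on, and chill the funnel, brush and collection tubes too.

Put the flies in a dry 15 ml polypropylene tube, freeze in liquid nitrogen, and vortex for 10 to 15 seconds. Do this three times, refreezing between rounds and adding a few sharp knocks on the bench. Never cap a tube with liquid nitrogen inside, as it can burst. Tip everything onto a 710 µm sieve over a 425 µm sieve and pan, then shake and tap hard for a minute. Bodies stay on top, heads collect in the middle, and most legs and wing fragments fall through.

Try one batch of spare flies and check each fraction under the microscope. Heads still on bodies mean you need colder flies or harder shaking. Loose heads on top point to frost or too little sieving. Heads in the pan mean the lower mesh is too coarse, so try 355 µm. I'd be happy with 80 to 90 heads per 100 flies, and would leave the odd leg, which adds very little RNA. Do remove bodies and abdomen fragments.

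For the 24 collections, brush the sieves out cold between samples and borrow a second set to swap in when frost appears. Work in batches of about six, with your experimental groups spread across them. Store the heads at -80 °C and extract another day, homogenizing in TRIzol before they can thaw.

If the sieves still misbehave, tip the vortexed flies onto a metal plate on dry ice and pick out the heads instead of the debris. Twenty to thirty take only a few minutes and give enough RNA for qPCR or most library kits.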